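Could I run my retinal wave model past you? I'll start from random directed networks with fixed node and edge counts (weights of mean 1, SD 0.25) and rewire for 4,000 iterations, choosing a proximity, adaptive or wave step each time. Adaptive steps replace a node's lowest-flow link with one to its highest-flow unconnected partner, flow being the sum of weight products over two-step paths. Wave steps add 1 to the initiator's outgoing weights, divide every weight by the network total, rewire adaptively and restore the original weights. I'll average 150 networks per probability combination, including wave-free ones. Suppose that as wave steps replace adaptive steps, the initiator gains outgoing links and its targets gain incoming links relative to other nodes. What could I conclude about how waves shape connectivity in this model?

The first thing I checked was whether normalisation could move links by itself. Dividing every weight by a total S divides every two-step product, and hence every flow, by S². With an illustrative 1,000 edges, flows shrink roughly a millionfold, but their ranking stays exactly the same. Your rule uses only the highest and lowest flows, so it chooses the same links with or without normalisation. Restoring the weights also prevents any scaling from accumulating.

The boost does change rankings. An ordinary two-step path contributes about 1, with an SD of roughly 0.35, whereas a path through a boosted edge contributes about 2. That is like adding a whole extra path, enough to matter where candidates share only a few. Paths from the initiator through its targets favour new outgoing links for the initiator, and paths through the initiator into its targets favour new incoming links for those targets. Both parts of your result therefore have a direct mechanism.

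Adaptive rewiring also builds hubs unaided, and 4,000 iterations would allow roughly four replacements per edge in that example, so feedback has time to act. Well-connected nodes are also more likely to be anyone's targets. However, your wave-free networks share those tendencies, provided you define the initiator and targets the same way in them. Since a wave step is an adaptive step with a temporary boost, exchanging them at fixed proximity probability holds the amount of rewiring constant.

You can conclude that, in this model, transient strengthening of the initiator's outputs steers adaptive rewiring into lasting divergence from the initiator and convergence onto its targets, beyond what adaptive rewiring produces alone. With edge count fixed, this is a redistribution of links, and normalisation contributes nothing to it. It shows that your wave rule is sufficient to produce the pattern over the tested settings, while leaving open whether the retina uses that rule.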